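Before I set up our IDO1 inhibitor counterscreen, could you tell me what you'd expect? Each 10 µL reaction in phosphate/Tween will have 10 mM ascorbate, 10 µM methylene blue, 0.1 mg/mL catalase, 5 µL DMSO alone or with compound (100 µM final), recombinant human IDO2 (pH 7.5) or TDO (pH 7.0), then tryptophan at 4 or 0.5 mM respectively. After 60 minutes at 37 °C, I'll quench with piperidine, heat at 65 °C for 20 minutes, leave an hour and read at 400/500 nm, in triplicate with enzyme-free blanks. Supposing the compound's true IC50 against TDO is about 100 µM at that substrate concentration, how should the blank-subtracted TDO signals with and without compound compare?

Your fluorescence tracks the N-formylkynurenine produced, so a compound at its IC50 should give about half the vehicle signal, provided the reaction stays roughly linear.

That assumes the enzyme tolerates the solvent. At 5% DMSO, I'd expect any modest activity loss to largely cancel against the matched vehicle control. But 5 µL in a 10 µL reaction is 50% DMSO. That much will probably disrupt TDO and remove most or all of its activity, with IDO2 and catalase also at risk. Matching the solvent can't rescue a comparison when the control makes almost no product.

Did you mean 0.5 µL, or 5 µL of a diluted DMSO solution? Adding 0.5 µL of 2 mM stock gives 100 µM compound at 5% DMSO. Better still, 5 µL of 200 µM compound in buffer with 2% DMSO gives 1%, if solubility allows.

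With that corrected, expect roughly half the vehicle signal. As written, expect both blank-subtracted TDO signals to be near zero, with no meaningful ratio between them.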